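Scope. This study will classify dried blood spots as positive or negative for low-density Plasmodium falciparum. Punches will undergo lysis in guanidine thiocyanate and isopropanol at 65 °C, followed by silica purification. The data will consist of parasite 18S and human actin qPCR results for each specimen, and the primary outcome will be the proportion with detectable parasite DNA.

The customary approach, lysing overnight and accepting any negative with good actin, can validate false negatives. In laboratory-made spots of one strain, overnight lysis renders scarce parasite DNA undetectable while actin improves. Other specimens may behave likewise. We will therefore lyse for one hour in 3 M guanidine thiocyanate with 16.7% isopropanol and purify immediately, which avoids this unexplained loss. Every batch will contain a low-density positive spot and a blank. If the positive fails, we will discard that batch's negative calls regardless of actin and extract spare spots.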